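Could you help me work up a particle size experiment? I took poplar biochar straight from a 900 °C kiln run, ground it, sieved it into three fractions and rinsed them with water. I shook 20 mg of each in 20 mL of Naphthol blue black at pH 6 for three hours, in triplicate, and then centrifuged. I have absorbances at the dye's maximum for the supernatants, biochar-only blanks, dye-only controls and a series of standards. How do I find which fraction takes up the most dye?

Subtract the blank, convert absorbance to concentration, and calculate the fraction of dye that has left the solution. That ordinary calculation is the right one for your samples.

It becomes unreliable when biochar has been strongly oxidized with nitric acid or a harsh nitric/sulfuric acid treatment. Such material can shed soluble brown fragments that seem to bind dye and push its band about 35 nm to the red, which a blank cannot undo. Your high-temperature char was only ground, sieved and rinsed. It never had the oxidation responsible, so you can work with the readings you have.

1. Fit your standards to A = mC + b, where A is absorbance measured against buffer, C is concentration, m is the slope and b is the intercept. Make sure your samples fall within the linear range.
2. From each supernatant reading, subtract the biochar-only reading for the same size fraction. Matching them matters because fine powder may leave more haze after centrifugation.
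3. Convert each corrected reading with Cf = (A − b)/m, and multiply by any dilution factor.
4. Convert the dye-only controls to obtain C0. Using these measured values allows for dye lost to the tube walls.
5. For every tube, calculate percent adsorption as 100 × (C0 − Cf)/C0. For uptake in mg/g, use q = (C0 − Cf)V/W, with concentrations in mg/L, V equal to 0.020 L, and W the actual biochar mass in grams.
6. Plot the three replicates for each fraction with their mean and standard deviation. Rank the means, and use one-way analysis of variance with Tukey's comparisons if you need a formal test.

Give the dose, starting concentration, pH and contact time with your result. Describe it as uptake after three hours, since the coarse particles may take longer to reach equilibrium.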